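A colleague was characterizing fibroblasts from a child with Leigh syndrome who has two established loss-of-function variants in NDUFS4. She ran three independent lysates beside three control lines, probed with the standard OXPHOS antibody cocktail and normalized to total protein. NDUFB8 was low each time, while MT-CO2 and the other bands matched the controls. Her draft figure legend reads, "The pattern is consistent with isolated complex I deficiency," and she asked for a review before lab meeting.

The legend can stay as written. This band pattern needs a second look when the suspected fault lies in the mitoribosome. Such a fault threatens every complex with mtDNA-encoded subunits, yet MT-CO2 can remain at control levels while complex IV activity and other subunits fall. In that setting, you would blot COX4 and measure enzyme activity before using the word "isolated."

This child's variants are in NDUFS4, which encodes a subunit of complex I itself and has no role in the mitoribosome. Losing it destabilizes complex I, so low NDUFB8 with the other markers preserved is just what the genotype predicts. Nothing here suggests a translation defect that the MT-CO2 band could be concealing, and the cocktail is adequate for the claim she makes.

She should finish the figure in the ordinary way. Confirm that the exposures are unsaturated, divide each normalized band by the mean of the controls on that membrane, and plot all three preparations with the control values visible. No additional complex IV blot is needed.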